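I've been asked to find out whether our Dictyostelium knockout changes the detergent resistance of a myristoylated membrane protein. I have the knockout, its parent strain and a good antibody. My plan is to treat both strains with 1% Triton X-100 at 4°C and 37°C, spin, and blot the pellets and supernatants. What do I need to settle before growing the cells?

Suppose both strains pellet cold and dissolve warm. I still won't know where in between each lets go of the protein. Wild-type and LpBBS2 mutant Lotmaria passim match at those extremes, yet at 20°C their acylated reporters mostly pellet in wild type and dissolve in the mutant. My amoebae may need a different middle temperature, so I'll go lower if both samples have dissolved and higher if neither has started. I'm adding 20°C to the first run, and I'll compare replicate pellet-to-soluble ratios at the temperature I settle on before writing "unchanged."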